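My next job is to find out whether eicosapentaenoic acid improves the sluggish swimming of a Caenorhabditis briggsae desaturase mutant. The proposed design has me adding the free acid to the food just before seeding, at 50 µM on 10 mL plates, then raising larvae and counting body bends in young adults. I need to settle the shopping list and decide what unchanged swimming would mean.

A quick verdict of "this lipid doesn't matter" would confuse one reagent's failure with the animal's needs. Arachidonate is my warning: fed this way at 50 µM, its methyl ester reduces dauers in daf-7;fat-3 C. elegans, yet its free acid gives no visible rescue.

I'm changing species, lipid and readout, so it's just a hunch that I'll gain anything from the ester. Still, other fatty acids can work better in that form, and it's a cheap hunch to follow.

I'll make 100 mM methyl eicosapentaenoate in ethanol. Reckoned over the agar, each plate needs 0.5 µmol, so 5 µL goes into its bacteria right before seeding. An equal number of control plates will get ethanol alone. I'll count bends blind in age-matched adults, with wild type alongside.

If swimming doesn't improve, I'll try other doses and check washed animals for the lipid or its products before writing it off. The methyl ester goes on the order.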